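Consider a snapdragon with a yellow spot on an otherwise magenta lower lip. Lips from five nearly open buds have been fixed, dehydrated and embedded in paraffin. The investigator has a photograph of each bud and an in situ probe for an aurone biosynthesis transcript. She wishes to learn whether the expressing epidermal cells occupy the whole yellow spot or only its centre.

Photograph every mounted section in brightfield before removing the paraffin. Yellow and magenta can both survive embedding, but are lost during dewaxing and hybridization. Confirm that the spot shows clearly, then hybridize, rephotograph the same fields and superimpose the images using veins. Outline the spot and the signal separately, and count the cells between their edges, treating gaps within alignment error as unresolved. Bud photographs alone locate these edges poorly because the lip curves and shrinks. The positional accuracy of retained colour is unmeasured, so verify fine offsets against fresh lips.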